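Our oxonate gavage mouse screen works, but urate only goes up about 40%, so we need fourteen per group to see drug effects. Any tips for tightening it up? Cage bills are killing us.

Your best bet is to add a urate precursor, since oxonate only slows breakdown. Try hypoxanthine at 300 mg/kg by gavage with oxonate at 250 to 300 mg/kg, which often gives a doubling or better. Group size scales with the square of the noise-to-effect ratio, so a drug effect 1.5 times larger with the same scatter takes you from fourteen mice to about seven. If that isn't enough, give the oxonate intraperitoneally. Precursor loading favors xanthine oxidase inhibitors, so for uricosurics I'd try the route change first.

Next, tighten the timing. Urate usually peaks around one to two hours after dosing, so a late or drifting bleed loses signal and adds noise. Stagger dosing to hold each interval within five minutes, rotate through the groups, and work at the same time of day after a four-hour fast. Make the suspension fresh and keep it stirring, because it settles quickly.

Sample handling matters too, as mouse blood keeps making urate in the tube and terminal hypoxia pushes it up further. Avoid bleeding after CO2, use one site and one anesthetic, and chill and spin heparinized blood immediately. An inflated control value could be hiding part of your rise.

Before switching, compare vehicle, your current protocol and the combination in five or six mice each, with small saphenous samples at one, two and four hours. Add a combination arm with allopurinol at 10 mg/kg, and choose conditions by the difference relative to the standard deviation, since scatter can grow with the mean. Check weight and creatinine if you dose repeatedly.

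For the cage bill itself, test several compounds against one shared model group, and keep the normal and allopurinol groups to four or five mice. A single-dose screen cuts cage days, leaving only the hits for a longer study. If your protocol allows survival bleeds, a crossover with a week's washout can save more animals by making each mouse its own control.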